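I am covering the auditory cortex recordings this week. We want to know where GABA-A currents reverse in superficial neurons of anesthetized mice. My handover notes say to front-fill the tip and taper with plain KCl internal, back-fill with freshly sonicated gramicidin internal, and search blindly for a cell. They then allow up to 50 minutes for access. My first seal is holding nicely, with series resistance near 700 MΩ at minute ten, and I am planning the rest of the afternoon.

The usual thing is to sit and wait, which can burn most of a session on patches that are going nowhere. I would worry about that if warm, fresh gramicidin at 80 μg/mL were touching the membrane from the moment of sealing. In that arrangement, good cortical patches open in about 10 minutes, and anything still over 100 MΩ is reportedly a lost cause.

But I loaded the tip and taper with plain internal. The membrane started out facing no gramicidin, and the drug must diffuse down that column before pores can accumulate. My reading at minute ten therefore says little about how this cell will end up. If I pulled out now, I would only restart the same delay with another pipette.

I will stay with the cell for the scheduled 50 minutes if needed. I will keep applying −10 mV steps, divide 10 by the peak current in nA to follow resistance in MΩ, and begin once it flattens below 100 MΩ. I should budget about an hour per attempt this afternoon.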